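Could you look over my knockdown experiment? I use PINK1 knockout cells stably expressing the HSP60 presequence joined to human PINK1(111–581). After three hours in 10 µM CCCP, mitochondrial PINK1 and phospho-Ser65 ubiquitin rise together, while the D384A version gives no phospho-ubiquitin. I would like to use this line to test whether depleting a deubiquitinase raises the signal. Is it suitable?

A hasty verdict would reject this line merely because its PINK1 is retargeted. Abundant but silent PINK1 is a concern when a direct outer membrane anchor bypasses the TOM complex. Activation also fails when truncation damages the helix that starts at Ile111 and packs against the C-terminal extension. Your HSP60 presequence delivers the protein through TOM, and your fragment keeps that helix. The signal can be read as ordinary PINK1 activation, so go ahead.

Treat cells with a nontargeting siRNA or either of two independent siRNAs against the deubiquitinase, and confirm depletion. Give each group vehicle or your usual CCCP treatment, checking depolarization by OPA1 cleavage. Quantify phospho-Ser65 ubiquitin within the linear range, divide by a mitochondrial loading control, and compare with depolarized nontargeting cells across independent repeats. Probe PINK1 as well, in case knockdown changes its level.

Experience with retargeted PINK1 varies between labs, so include wild type once to check that it responds similarly in your cells.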